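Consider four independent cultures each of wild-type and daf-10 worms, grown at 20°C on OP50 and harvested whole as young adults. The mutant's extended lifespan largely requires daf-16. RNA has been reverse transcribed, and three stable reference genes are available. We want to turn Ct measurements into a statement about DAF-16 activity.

Measure repressed as well as induced targets, and score the classes separately. The reasoning starts with amplification.

1. With doubling each cycle, starting abundance is proportional to 2^(−Ct). Define ΔCt as target Ct minus mean reference Ct. The log2 fold change is then L = −(mutant ΔCt − wild-type ΔCt).

2. As a simple model, write L = a + b, where a passes through DAF-16 and b does not. Activation makes a positive for responding induced targets, negative for responding repressed targets and zero for the rest.

3. In daf-10 young adults, most responding targets are repressed ones. Thus sod-3 and mtl-1 give L near zero, falsely suggesting inactivity, while dod-24, dod-17 and C32H11.4 should give roughly −2. Pooling both classes would dilute or cancel that signal, so average within each.

4. Removing daf-16 eliminates a. Comparing the double mutant with the daf-16 null therefore estimates b, and subtraction estimates a. Require a smaller change without daf-16 and a significant interaction in a two-way ANOVA on ΔCt. Repeat with daf-12, which this repression also needs.

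The expected pattern rests mainly on one allele at one age, so the last step is essential.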